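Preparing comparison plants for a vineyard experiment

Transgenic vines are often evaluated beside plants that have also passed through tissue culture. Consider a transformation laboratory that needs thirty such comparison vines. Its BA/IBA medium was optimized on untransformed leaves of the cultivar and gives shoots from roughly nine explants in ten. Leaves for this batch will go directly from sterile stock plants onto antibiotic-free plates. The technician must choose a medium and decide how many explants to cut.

Use the established medium, and plan from its measured regeneration rate. Divide the number of plants required by the fraction of explants that form shoots, and then by the fraction of shoots that survive rooting and acclimatization. If half survive and one shoot is taken per explant, thirty vines require 30/(0.9 × 0.5), or about 67 explants. Cutting 80 provides a margin.

Such a calculation can be badly misleading when shoots must come from Agrobacterium-infected cells under selection. Those cells may need different hormones, and a medium that suits ordinary leaves can leave them as callus. The remedy then is to screen inoculated explants under selection, varying both the kind of auxin and its concentration in small steps, and retaining each formulation until shoots develop.

Here the leaves meet neither bacteria nor a selective agent. They are cultured under the same conditions in which the medium was optimized, so the existing rate applies. The technician can prepare the usual plates, root the shoots and record which explant produced each vine.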